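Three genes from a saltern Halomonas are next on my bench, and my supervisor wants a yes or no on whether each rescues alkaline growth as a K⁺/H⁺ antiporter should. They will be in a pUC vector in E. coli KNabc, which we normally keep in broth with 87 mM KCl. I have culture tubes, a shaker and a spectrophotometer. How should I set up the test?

Leave the KCl out, and test at pH 8.0. Your normal broth lets negatives grow at that pH, and suppressing them with pH 8.5 can cost you a genuine positive.

Grow starters at pH 7.0, without added KCl, to an OD600 of 1.0. Transfer 50 µL into 5 mL of 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris (pH 8.0), with no KCl or NaCl added. Read after 24 hours at 37 °C.

Treat empty vector, RDD and the sodium-only antiporter NhaD from Halomonas alkaliphila identically. Each should grow at pH 7.0, but only RDD at pH 8.0. If that pattern doesn't appear, try adjusting pH or KCl before judging your genes.

Tell your supervisor that "no" means no rescue, as this test might miss an antiporter that is K⁺-only, low in affinity or weakly expressed. A "yes" could reflect use of trace sodium, so follow each one by measuring antiport in everted vesicles with sodium-free KCl.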